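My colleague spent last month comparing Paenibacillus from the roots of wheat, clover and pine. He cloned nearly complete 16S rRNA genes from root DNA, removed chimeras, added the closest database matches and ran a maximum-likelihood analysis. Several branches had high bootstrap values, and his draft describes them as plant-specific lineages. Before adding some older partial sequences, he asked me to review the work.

A single Paenibacillus genome carries many 16S copies, and they need not be identical. Since a clone represents just one, the branches in this draft could separate gene copies within a bacterium. Uneven recovery of those copies could create or conceal a plant association, and neither chimera removal nor high support rules that out.

I cannot tell how large the effect is here. He should first align his clones and references of at least 1,400 bases with every copy from related complete genomes. If each genome's copies cluster together, he can skip filtering. Otherwise, he should locate blocks that differ within strains and recur among them. Root clones alone cannot distinguish such copies from coexisting strains, and no identity cutoff is established.

The essential revision is to assign every sequence, database matches included, to a copy type using those blocks. He should put doubtful cases aside, keep the type with the best reference coverage and report losses for each plant. Another well-populated type deserves its own analysis.

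The second major revision is to stop relying on one tree. After realigning with suitable outgroups, perhaps in MAFFT Q-INS-i, he should run maximum likelihood and parsimony with 1,000 bootstraps each, plus a Bayesian analysis checked for convergence. GTR with gamma rates will serve as the model. For each pair of fully resolved trees with n tips, he should divide the splits unique to either tree by 2(n − 3). This relative Robinson–Foulds distance can remain high after filtering. Only strict consensus clades belong in the conclusions, preferably those spanning several plants, sites and studies.

The partial sequences can then be cleared of other types and assigned with a naive Bayesian classifier at 80% confidence, flagging any that miss the diagnostic blocks. I would also ask for an unfiltered tree colored by plant and type, and an acknowledgment that agreeing methods can share a bias.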